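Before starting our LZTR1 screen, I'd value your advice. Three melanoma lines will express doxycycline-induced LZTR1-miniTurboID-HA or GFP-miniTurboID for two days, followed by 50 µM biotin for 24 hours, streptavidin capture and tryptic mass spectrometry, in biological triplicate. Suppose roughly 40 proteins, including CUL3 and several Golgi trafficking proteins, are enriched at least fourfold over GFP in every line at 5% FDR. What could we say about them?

The natural reading is that these proteins lie near LZTR1 in melanoma cells, since they reproducibly exceed the background labelling by GFP-miniTurboID in three lines.

That would be undermined if the ligase left LZTR1 misfolded or misplaced. A badly damaged bait, however, should lose its normal partners and label mainly chaperones and degradation machinery. You would instead have recovered CUL3, the cullin for which LZTR1 is a substrate adaptor, which argues that the BTB-BACK region is folded and assembling. The trafficking proteins also fit LZTR1's association with the Golgi and other endomembranes. A subtle effect on Kelch-domain substrate binding remains possible, but it would mainly cost you hits, so I would read little into absences.

The natural reading holds. You can report about 40 reproducible LZTR1-proximal proteins, including its established ligase partner, and a neighbourhood associated with Golgi trafficking. As labelling reaches roughly 10 nm and accumulates over 24 hours, the list will include direct binders, transient contacts and local neighbours, making it a sound starting set for binding and ubiquitination assays.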